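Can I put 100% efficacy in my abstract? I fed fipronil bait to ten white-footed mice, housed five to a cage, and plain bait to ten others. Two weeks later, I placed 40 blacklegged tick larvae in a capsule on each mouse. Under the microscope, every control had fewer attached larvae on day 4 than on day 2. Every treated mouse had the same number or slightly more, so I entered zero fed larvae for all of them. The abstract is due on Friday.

Some of your counts went up, although you added no larvae. Those extra larvae either attached late or were overlooked on day 2, and each could be masking another that fed and left. Dead larvae also stay attached, so a steady total is quite compatible with survivors.

Do not claim 100%, even with a caveat. For Friday, write: "Treated mice showed no net detachment between days 2 and 4; completed feeding was not measured."

To get an efficacy, repeat the challenge and catch what drops off.

1. Put 40 larvae on each of about ten treated and ten concurrent control mice, and give every mouse its own wire cage above a water moat.
2. Check the moats twice a day from infestation through day 4, continuing while live larvae are feeding. Tally flat and replete larvae separately.
3. Average the replete larvae per mouse to get C for controls and T for treated mice. Efficacy is 100 × (C − T) / C.
4. Keep those larvae for about eight weeks, then recalculate with nymphs per mouse to capture later deaths.
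5. Analyze by mouse, and state how many mice produced any replete larvae.
6. Measure plasma fipronil sulfone in every treated mouse, and compare it with that mouse's yield. Your shared feeders hid individual intake, and one mouse that ate little could produce all the survivors.
7. Verify that all controls produced replete larvae, and compare the share of applied larvae you can account for in each group. Losing more from treated cages could flatter the bait.

When protection is incomplete, subtraction can run high by something like ten to twenty percentage points. That estimate rests on little evidence, so you cannot deduct it from your result. Keep the microscope counts in the repeat if you want to see your own gap.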